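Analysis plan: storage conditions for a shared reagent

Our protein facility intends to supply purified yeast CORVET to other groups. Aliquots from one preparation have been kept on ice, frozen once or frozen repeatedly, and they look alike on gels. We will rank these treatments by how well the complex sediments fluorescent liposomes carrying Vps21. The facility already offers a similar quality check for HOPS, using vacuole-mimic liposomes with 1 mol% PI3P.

The HOPS liposomes will not be reused. Their PI3P is about tenfold below CORVET's working level, so every storage treatment could appear to destroy activity.

All comparisons will use 10 mol% long-chain PI3P. The remainder, in mol%, will be dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2), plus soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). We will not economize with plain PC/PE or palmitoyl-oleoyl backgrounds, which fail despite abundant PI3P.

Liposomes of 100 nm will carry one GTP-loaded, prenylated Vps21 per 1,000 lipids. Reactions containing 0.17 mM lipid and 100 nM CORVET will stand for 10 minutes at 27 °C before a 5-minute spin at 2,500 × g. The outcome will be 1 − (final supernatant fluorescence / initial fluorescence), reported alongside fresh-protein, buffer-only and Rab-free controls.

Because support for this composition is narrow, we will first titrate PI3P to at least 10 mol% with fresh complex, holding PC plus PI3P at 47.6 mol%. Treatments will be ranked only once fresh complex clearly exceeds both negative controls.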